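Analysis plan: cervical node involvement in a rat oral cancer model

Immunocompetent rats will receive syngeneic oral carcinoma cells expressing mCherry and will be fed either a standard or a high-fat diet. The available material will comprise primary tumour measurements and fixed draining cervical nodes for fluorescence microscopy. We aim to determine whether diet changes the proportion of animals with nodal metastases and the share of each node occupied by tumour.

Both endpoints will exclude reporter associated with follicular dendritic cells (FDCs). These CD45-negative cells form continuous networks that can retain tumour-derived protein in uninvolved nodes. Neither leukocyte exclusion nor a minimum cluster size removes them, and including them could obscure a dietary effect.

**Sampling.** Animals will be collected at matched primary size to avoid confounding by growth. Tumour weight and time since implantation will be recorded. Fixed nodes will be cryosectioned throughout to capture small deposits, with no fewer than three separated levels scored.

**Staining.** Native mCherry will be imaged with DAPI, CD21/35 for FDC networks and IgD for follicle boundaries. Adjacent sections will receive CD169 and LYVE-1 to identify sinus macrophages and lymphatics. Antibodies will first be validated on rat tissue, with an equivalent FDC marker substituted if necessary.

**Classification.** Reticular fluorescence coinciding with FDC networks and punctate fluorescence within macrophages will be excluded. An observer unaware of diet will accept only intact, nucleated cells with mCherry-filled cytoplasm and none of the above markers. Candidates adjoining follicles will require confocal z-stacks. Podoplanin will not be grounds for exclusion, because carcinoma cells can express it.

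**Endpoints.** A rat will be positive if its confirmed cell count meets a threshold registered before imaging. Percentage burden will equal 100 × summed confirmed tumour area / summed node area. Node size and germinal centres will not contribute to either endpoint.

**Verification.** The supporting evidence concerns tdTomato in one mouse mammary model, so its application to mCherry in rats is an assumption. False-positive rates and optimal section intervals have not been determined. We will therefore report FDC-associated area separately, review all positive nodes with follicle-restricted signal, and, if a poorly metastatic labelled line is available, use its draining nodes as a reference for transferred reporter.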